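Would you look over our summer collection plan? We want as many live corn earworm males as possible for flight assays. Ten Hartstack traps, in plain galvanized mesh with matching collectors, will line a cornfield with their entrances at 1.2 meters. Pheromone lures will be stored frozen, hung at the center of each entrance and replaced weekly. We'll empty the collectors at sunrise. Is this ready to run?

Stale lures are the usual concern, but freezer storage and weekly changes cover that.

I'm more interested in the fact that the plan gives the animal plenty to smell and little to see. A night flier can use both senses to reach a target, so equipment designed around odor alone may lose visitors that the odor has attracted.

Your target is gray mesh in front of corn leaves. Earworm males appear to use brightness contrast to find a trap, and bare wire catches fewer than brighter versions do. You would still get moths, so nothing would alert you to the extra assays you could have run.

Before setting out, wrap the outside of the cones and collectors in white cheesecloth. Yellow is a good substitute, but avoid green, gray and black. Secure the pieces separately so you can remove the collector, keep cloth out of the entrance and funnel, and use the same weave and layering throughout. Stand the traps clear of leaves and renew any cloth that gets dingy.

Don't schedule assays around a spectacular increase. The gain runs from roughly one and a half times to occasionally five times, and nobody knows why it varies. For the first several nights, leave five traps bare, pair each with a wrapped one, and swap places daily. Compare raw counts, shares of each pair's nightly total and survival, then wrap the rest once you've confirmed that you get more usable males.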